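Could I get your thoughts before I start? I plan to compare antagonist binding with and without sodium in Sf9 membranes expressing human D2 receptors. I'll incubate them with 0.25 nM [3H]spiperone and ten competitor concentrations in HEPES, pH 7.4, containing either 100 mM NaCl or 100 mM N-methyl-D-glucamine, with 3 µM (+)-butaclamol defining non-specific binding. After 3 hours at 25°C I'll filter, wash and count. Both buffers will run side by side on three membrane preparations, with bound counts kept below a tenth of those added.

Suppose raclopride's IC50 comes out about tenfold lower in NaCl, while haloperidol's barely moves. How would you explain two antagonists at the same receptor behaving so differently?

I picture a receptor in these membranes over its three hours. With no sustained ion gradient, it simply experiences the buffer. In NaCl, sodium moves in and out of a pocket at the conserved Asp2.50, beneath the drug-binding site, subtly favouring a different arrangement of that site. N-methyl-D-glucamine is too bulky to substitute and, once titrated with HCl, roughly matches the chloride and ionic strength. A quick, cold wash gives slowly dissociating spiperone little time to leave, so the counts should reflect occupancy during incubation.

Could sodium be acting on the tracer instead? At 0.25 nM, spiperone is probably a few times above its Kd, so a change in its affinity would move the IC50s. But the factor involved, 1 + [spiperone]/Kd, is the same for both competitors. To explain raclopride's shift, sodium would have to weaken spiperone binding more than tenfold, while weakening haloperidol binding just enough to hide the effect. That is implausible for these largely sodium-insensitive butyrophenones. A small tracer shift could alter both absolute values, but it cancels in the comparison between drugs.

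I also wonder whether the receptor has finished sampling its ligands when I filter. Three hours at 25°C should bring it reasonably close to equilibrium, and any remaining lag, with less than a tenth of the tracer bound, is unlikely to approach a tenfold effect.

I would therefore read this as real, ligand-specific allosteric modulation by sodium. Raclopride, a substituted benzamide, binds in a pose that prefers the sodium-bound receptor, whereas haloperidol makes different contacts and binds about equally well either way. Both block dopamine, but that does not require them to prefer the same conformation. I would run the experiment as planned, using spiperone's Kd in each buffer if converting to Ki.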